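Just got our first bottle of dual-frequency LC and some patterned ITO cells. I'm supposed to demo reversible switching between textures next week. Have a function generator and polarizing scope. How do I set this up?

Switch between two frequencies at fixed voltage, one either side of the crossover on your datasheet.

1. Choose a cell with planar alignment, ideally 5 µm. Fill by capillarity above the clearing point and cool slowly.
2. Clip leads to both ITO ledges, and set the rubbing direction at 45° to crossed polarizers.
3. Apply a 1 kHz sine with zero offset, in high impedance mode. Raise the voltage until the electrode overlap darkens, typically at 5 to 15 Vrms.
4. Jump to two or three times the crossover, often around 50 kHz, and the colour should return.

Many generators stop at 7 Vrms, so borrow an amplifier if contrast is poor. Keep high-frequency bursts short, because warming raises the crossover. Fill a spare, and reheat to clear stuck defects.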